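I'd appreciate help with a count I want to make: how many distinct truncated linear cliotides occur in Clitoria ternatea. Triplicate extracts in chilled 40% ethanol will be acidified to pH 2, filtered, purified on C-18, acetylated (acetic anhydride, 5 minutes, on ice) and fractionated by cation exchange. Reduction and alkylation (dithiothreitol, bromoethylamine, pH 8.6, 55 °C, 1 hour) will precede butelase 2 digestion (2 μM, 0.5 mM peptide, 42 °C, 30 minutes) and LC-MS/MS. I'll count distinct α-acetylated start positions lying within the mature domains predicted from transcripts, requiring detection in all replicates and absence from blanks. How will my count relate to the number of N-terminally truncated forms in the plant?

Let's follow a cliotide out of the tissue. It first meets cold ethanol, alongside the plant's proteases, and then pH 2. This is the vulnerable period, because a cut made now exposes an amine that we will later label. But cold and solvent slow the enzymes, acid largely stops the asparaginyl endopeptidases, and the cystine knot protects the backbone. Acid hydrolysis is slow in the cold, so with prompt handling we expect few new ends.

Next comes acetic anhydride, which marks the N-termini present at that moment. An intact ring has none to mark. Cation exchange then separates our peptide from leftover reagent.

Only afterwards do we unfold it, heat it to 55 °C and add butelase 2. Could the resulting fragments pass for natural truncations? They will be plentiful, but their new N-termini are unacetylated. To enter our count, they would need an acetyl donor that has already been hydrolysed or removed. We do need spectra that place the acetyl group on the α-amine rather than a nearby lysine, but breakage at this stage should contribute essentially nothing.

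Losses are more likely. Acetylation removes positive charge, so some peptides may pass through the cation exchanger, and we should analyse the flow-through too. Rare forms, pyroglutamate-blocked ends and very short digestion products can be missed. Forms sharing a start but differing at the C-terminus, or relatives yielding identical terminal fragments, will be counted once.

So we should read the count as a credible, conservative estimate of the N-terminally truncated forms in the plant, probably below the true number and not inflated by heating or digestion. We should exclude starts at residue one, which are untruncated, and can use intact masses before digestion to distinguish a shortened chain from the occasional full-length ring opened internally.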